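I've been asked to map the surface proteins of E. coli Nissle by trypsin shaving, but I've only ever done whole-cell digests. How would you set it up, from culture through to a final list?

I'd briefly shave live cells alongside a no-trypsin control, then digest both supernatants as usual. The main challenge is limiting lysis.

- Grow four independent 50 mL cultures to OD600 0.5. Pellet at 3,000 g for 10 minutes at 4°C and wash gently three times in PBS.
- Resuspend each in 2 mL PBS with 20% sucrose and split. Give one half 5 µg sequencing-grade trypsin and incubate both for 15 minutes at 37°C. Pilot 5, 15 and 30 minutes first, choosing the longest without increased propidium iodide staining or falling viable counts.
- Pellet and pass the supernatants through low-binding 0.22 µm filters.
- Reduce, alkylate and digest both overnight with 0.5 µg trypsin. Acidify, desalt on C18 and run a 60-minute gradient.
- Search against the Nissle proteome, including its plasmids and common contaminants, at 1% FDR.

Keep proteins with two peptides in at least three cultures and twofold enrichment over controls at adjusted p below 0.05, listing shaved-only proteins separately. Annotate with PSORTb and SignalP, plus UniProt for flagellar exports, which lack signal peptides. Keep soluble secreted proteins such as FlgM off the surface list even if they are shaved-only, since trypsin may change their release or recovery. Report those as showing protease-dependent recovery. Flagellin and fimbrial proteins are encouraging, while abundant ribosomal proteins suggest lysis.

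Expect modest yields, because Nissle's K5 capsule can limit access and porins resist trypsin. If coverage is poor, try sulfo-NHS-SS-biotin labeling and enrichment, accepting some periplasmic background. Outer membrane fractionation is better for porins, but cannot establish exposure.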